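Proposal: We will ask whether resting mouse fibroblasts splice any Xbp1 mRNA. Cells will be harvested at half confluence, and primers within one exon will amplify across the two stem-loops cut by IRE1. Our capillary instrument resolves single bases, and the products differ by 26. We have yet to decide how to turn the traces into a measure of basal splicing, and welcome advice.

Review: Separating the products would be most readers' concern, but single-base resolution is ample.

Mine is that a folded molecule must pass through an enzymatic reaction before a trace of its relative is counted. Reactions trusted to do one thing sometimes do a second, and the new product is attributed to biology. In oxygenase assays, for example, added iron can replace the true peroxide product with an isomer, probably by breaking it open.

Here the reaction is PCR and the vulnerable molecule is unspliced cDNA. Plant bZIP60, which has a similar double hairpin, yields a small spliced-size peak without any splicing, probably owing to that structure. Xbp1 is untested in this respect, but the same behaviour would inflate basal splicing or invent it.

Please amplify mouse genomic DNA in replicate on the same run, at matched unspliced input, and subtract whatever appears at the spliced position. Test both peaks by template dilution. If both are linear, report the corrected percentage. If the unspliced peak saturates, report background-corrected copies per microgram, calibrated with serially diluted spliced RNA.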